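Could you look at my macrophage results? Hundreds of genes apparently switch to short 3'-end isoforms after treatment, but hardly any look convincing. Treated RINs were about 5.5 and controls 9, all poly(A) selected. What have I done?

Most likely you have measured RNA degradation. Poly(A) selection captures only the tail-bearing end of a broken transcript, so your RIN 5.5 libraries will have coverage piled towards the 3' end. The quantifier then assigns those reads to short isoforms that overlap that region.

I would work through it in this order:

1. Plot gene body coverage for each sample with RSeQC or Picard, looking separately at long transcripts. A stronger 3' skew in treated samples, worsening with length, would largely settle it.
2. View ten top hits in IGV. Degradation gives a gradual decline towards the 5' end, whereas a real switch should show distinct junctions or a sharp coverage step. Activated macrophages can shorten their 3' UTRs, but that reduces coverage beyond the proximal poly(A) site.
3. Find out why the treated RNA suffered. Check viability at harvest and whether those samples waited longer or were extracted separately. If the cells are dying, lower the dose or harvest earlier. If you used live microbes, inspect the traces, since their rRNA can distort the RIN.
4. Repeat with both groups handled together. Lyse directly in the well with TRIzol or RLT plus beta-mercaptoethanol, and aim for RINs above 8, within about one unit of each other. Use at least four replicates per group.

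If the treatment unavoidably damages RNA, or the samples are irreplaceable, remake both groups with rRNA depletion and random priming. That removes much of the 3' bias, although the quality difference remains.

For the existing data, Salmon's --posBias option may help, but adding RIN as a covariate cannot rescue the comparison because it is confounded with treatment. Gene-level results are usable with caution, preferably counting only the last 500 or so bases in every sample. Treat the switches as unproven, and test any favourites by isoform-specific RT-qPCR on intact RNA, since the degraded preparations could reproduce the artefact.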